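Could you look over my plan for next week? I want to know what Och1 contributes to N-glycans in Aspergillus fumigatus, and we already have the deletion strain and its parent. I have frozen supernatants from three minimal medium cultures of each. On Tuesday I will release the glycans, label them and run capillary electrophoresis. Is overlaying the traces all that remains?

Your traces record only what the fungus made in that medium. The parent makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, so your samples will probably match. Grow both strains in both media for three days at 37 °C, adding a constitutively expressing complemented strain. Control background with one broth batch and an uninoculated blank. Accept peaks that are present in the parent, absent from mutant and blank, and restored by complementation. If only the constitutive strain shows them, the enzyme works but probably wasn't induced.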